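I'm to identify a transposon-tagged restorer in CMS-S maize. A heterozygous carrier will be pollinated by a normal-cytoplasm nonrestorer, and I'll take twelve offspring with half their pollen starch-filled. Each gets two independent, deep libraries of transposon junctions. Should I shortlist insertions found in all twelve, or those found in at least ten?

Missed junctions are the obvious worry, but two deep libraries per plant make those unlikely.

I'm more wary of an all-or-nothing requirement, which fails whenever some genuine cases lack the required property. Demanding a textbook reversal voltage, for instance, probably discards valid recordings from tiny cells, because electrical leak distorts their small currents.

Here the trouble would be plants made fertile by a different mutation. Those turn up when the CMS-S carrier is the father, since only restored pollen functions and any new restorer gets selected. But my carrier is the ear parent. Eggs need no restorer, and normal-cytoplasm pollen works without one, so nothing enriches for new mutations.

I'll require all twelve. The causal insertion should pass, and a looser cutoff would mostly add bystanders. Then I'll separate linked survivors with recombinants and confirm the gene with independent alleles.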